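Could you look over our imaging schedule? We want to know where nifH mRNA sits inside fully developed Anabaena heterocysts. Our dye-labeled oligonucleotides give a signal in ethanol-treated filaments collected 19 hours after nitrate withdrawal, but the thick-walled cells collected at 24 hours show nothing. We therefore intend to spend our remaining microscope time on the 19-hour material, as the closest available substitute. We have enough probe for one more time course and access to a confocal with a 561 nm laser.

Use that time course to reach 48 hours. Your substitute would describe developing cells, and mature ones may still be within reach. Following long ethanol permeabilization, labeling can disappear near 24 hours and return in mature heterocysts a day later. Their envelope is thought to be hardest to permeabilize when newly finished.

1. Collect at 19, 24 and 48 hours. Spend any spare material between the last two, as the start of recovery has not been established.
2. Check your probe set. Aim for 40–48 TAMRA-labeled 20-mers along an abundant transcript, ideally 1,000 bases or longer.
3. Fix with formaldehyde. Before hybridizing, hold the filaments in 70% ethanol for an hour at room temperature, 3–5 hours at 4°C, and a final hour at room temperature.
4. Excite at 561 nm. Record TAMRA at 565–580 nm and pigments at 660–700 nm, and take a brightfield image.
5. Identify mature heterocysts by their thick envelopes together with low pigment fluorescence. Cells with low pigment alone are proheterocysts. Do not call a 48-hour cell young merely because it labels, or you may throw away exactly the cells you want. Give the proportion labeled for both groups at every harvest.
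6. Obtain k by dividing probe-channel by pigment-channel intensity in unprobed vegetative cells, then subtract k × pigment from the probe channel in probed vegetative cells. This k does not transfer to heterocysts. Judge those against unprobed heterocysts at the same stage, and regard brightness as semiquantitative.
7. Confirm specificity in a mutant missing the probed region, since an insertion downstream can leave full signal. For blank samples, run a ribosomal RNA probe and measure nifH RNA by a separate assay.

The evidence for this schedule is limited to one strain and protocol, and permeability was not measured directly. Your controls will help establish whether it applies to you. If only some mature cells label, restrict your localization claim to those cells, which may be the oldest.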